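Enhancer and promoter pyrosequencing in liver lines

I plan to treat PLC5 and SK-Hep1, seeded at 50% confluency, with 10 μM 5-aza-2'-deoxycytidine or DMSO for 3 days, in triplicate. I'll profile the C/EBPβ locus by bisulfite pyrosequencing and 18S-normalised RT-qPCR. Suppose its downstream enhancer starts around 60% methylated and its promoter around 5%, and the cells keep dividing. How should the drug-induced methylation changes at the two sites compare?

5-aza-2'-deoxycytidine is incorporated into DNA during replication, where it traps DNMT1 and leads to its degradation. New strands then fail to inherit the methylation pattern, so existing marks are diluted with each division. This happens across the genome, and the loss at any site depends largely on how much methylation it had to begin with.

The main thing that could blunt the effect is too little replication, since 10 μM is a high dose that can slow growth and cultures seeded at 50% may become crowded. However, you are supposing that the cells keep dividing, and even one or two doublings in three days is enough. One round of replication with no maintenance would halve methylation, although the real loss per round is usually smaller because inhibition is incomplete and not every cell cycles.

As a rough illustration, losing a quarter to a half of the existing methylation would take the enhancer from 60% to about 30 to 45%, a fall of 15 to 30 percentage points. Triplicate pyrosequencing should resolve that easily. The same proportional loss would take the promoter from 5% to about 2.5 to 4%. That shift of one to three points is comparable to assay variation, and some of the initial 5% may simply be background from incomplete bisulfite conversion. The two lines may differ in the size of their response because of differences in growth rate and drug uptake, but the pattern should be the same.

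Relative to DMSO, expect a clear fall in enhancer methylation in both lines, probably by tens of percentage points, and little or no measurable change at the promoter, which is already almost unmethylated.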